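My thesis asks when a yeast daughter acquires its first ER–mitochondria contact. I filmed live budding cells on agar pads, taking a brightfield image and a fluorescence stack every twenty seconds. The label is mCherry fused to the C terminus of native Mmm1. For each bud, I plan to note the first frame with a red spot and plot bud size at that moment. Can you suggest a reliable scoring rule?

The natural first choice is to score the earliest spot that stays above an intensity threshold for several frames. However, a bright, lasting Mmm1 spot need not be a contact. With C-terminal fusions, something like one cell in four has foci apart from mitochondria and without detectable ERMES partners. One such spot in a bud would make your event too early, while barely changing average counts.

Film again with native Mdm34 or Mdm12 tagged C-terminally, alongside a mitochondrial matrix label. Cover mother and bud in 0.2–0.3 µm sections. Score the first frame in which a bud focus touches a mitochondrion within a section, provided it lasts at least one minute and stays associated as you follow it.

Should you retain Mmm1, demand the same evidence, ideally with another subunit at the spot. Report how often foci fail and what proportion of cells have failures, because the expected rate is poorly established beyond W303. Your current movies can date only the first Mmm1 focus in each bud.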